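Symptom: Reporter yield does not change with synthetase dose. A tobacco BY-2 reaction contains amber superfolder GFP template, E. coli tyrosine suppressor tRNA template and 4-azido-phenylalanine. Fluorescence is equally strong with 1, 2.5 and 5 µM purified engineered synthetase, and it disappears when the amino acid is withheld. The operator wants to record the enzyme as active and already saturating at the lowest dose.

Action: Run a reaction omitting only the synthetase. Tobacco enzymes can apparently load this azide onto the suppressor, so an inactive preparation could give the same readings. Evidence for this route is thin, so measure it in your lysate. Subtract a template-free blank and calculate (complete − synthetase-free)/reference, using GFP without the amber codon as the reference. Record the enzyme as active only if this gain is reproducibly positive. Otherwise it may be dead or masked. If both reactions approach the reference, reduce the analogue or tRNA and titrate again, including zero enzyme.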